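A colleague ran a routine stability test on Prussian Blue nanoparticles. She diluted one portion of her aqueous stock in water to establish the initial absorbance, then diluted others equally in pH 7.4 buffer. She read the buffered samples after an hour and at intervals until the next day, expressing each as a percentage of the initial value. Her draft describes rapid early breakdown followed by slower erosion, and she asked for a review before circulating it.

The claim of rapid breakdown is unsupported because the reference and samples were at different pH values. On leaving mildly acidic water for pH 7.4, these particles can lose about 20% of their peak absorbance in seconds as the band shifts toward the blue. The change is reversible and probably reflects deprotonation of water bound to surface iron. Her calculation lumps it together with decomposition, which proceeds over hours.

She should repeat the run with the freshly mixed buffer sample defining 100%.

1. Equilibrate the buffer at the test temperature and use a particle-free portion as the blank.
2. Add stock to that buffer, mix, and measure within a minute. Record this reference separately for every replicate and every buffer.
3. Measure several more times over the next few minutes. If the signal is falling fast, extrapolate these values back to the mixing time.
4. Continue at one wavelength, ideally the maximum in buffer, around 685–690 nm.
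5. Compute percent remaining as 100 × A(t) / A(0), with both values measured in buffer and blank-corrected.
6. Verify that the pH stays constant, since drift can imitate or conceal loss.

Her water sample remains useful, but only as an independent stability control. She should not rescue the old curve with a flat 20% adjustment, because that estimate rests on one formulation.

To test the explanation on her material, she can bring a newly mixed aliquot back to the stock's pH and correct for the volume added. A restored spectrum supports a reversible change, while incomplete recovery suggests real loss. If the particles are albumin-coated, she should avoid stopping near pH 5, where aggregates scatter light and inflate the reading.

The revised report should describe absorbance as a proxy for intact material and note that damage preceding mixing would go undetected.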